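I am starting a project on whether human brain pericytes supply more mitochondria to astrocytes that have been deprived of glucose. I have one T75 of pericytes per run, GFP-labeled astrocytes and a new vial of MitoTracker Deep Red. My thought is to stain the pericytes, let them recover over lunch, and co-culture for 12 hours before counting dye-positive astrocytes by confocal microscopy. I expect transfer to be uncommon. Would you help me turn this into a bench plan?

Extend that lunch break to a full day. Pericytes continue to lose dye after washing, and it can reach every astrocyte in the dish and stain its resident mitochondria. An uncommon transfer event could disappear in that false signal.

On the day before mixing, incubate the adherent pericytes for 20 minutes at 37°C with 100 nM MitoTracker Deep Red in 10 mL complete medium. Rinse well with PBS, then change the growth medium five times, using 10 mL per change. Now return the flask to the incubator with 12 mL dye-free medium for 24 hours, or at least overnight. Extra rinses cannot replace this wait. Record its length and hold it constant.

On mixing day, throw away the medium, which contains the released dye. Rinse with PBS, detach with trypsin, neutralize and centrifuge. Resuspend and pellet twice more in 10 mL medium, count, and seed onto the astrocytes at 1:1.

Alongside every experiment, keep fed and deprived astrocytes for 12 hours under 0.4 µm inserts holding the same donors. Subtract the percentage of positive astrocytes with unstained donors from the percentage with stained ones to obtain the background. Testing the last wash alone would miss dye released during the assay.

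Evidence for a day's rest covers only one dye and a few cell types, so first run this control after waits of 1, 6, 16 and 24 hours, using your intended microscope settings. Accept an interval when background is close to zero, median astrocyte fluorescence is unchanged and pericyte mitochondria are still bright.

When scoring, look through the stacks for separate labeled organelles within astrocytes, and distrust uniform staining of the whole network. Follow some by time-lapse to check for movement. Because resting cannot rule out dye crossing cell contacts, repeat the decisive comparison with pericytes expressing a mitochondrially targeted red fluorescent protein.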